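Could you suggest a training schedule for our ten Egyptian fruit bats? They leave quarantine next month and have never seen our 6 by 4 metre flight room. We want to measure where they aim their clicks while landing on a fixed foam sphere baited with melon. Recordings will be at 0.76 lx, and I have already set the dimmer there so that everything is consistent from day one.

Turn the dimmer up for the first stage. Inexperienced bats may fail to learn the sphere's location at 0.76 lx, although they can land there once they know it, probably from visual memory.

1. Fix the sphere and mark its exact position. At about 28 lx, allow free flight until they find the melon, with unreachable melon elsewhere as an odour control.
2. Keep that lighting and vary the release points, with three-minute breaks after landings, until each bat reaches 80% on two consecutive days.
3. Dim to 0.76 lx, preserve the layout, and record only after each bat requalifies. If progress stops, try additional lit practice or gradual dimming, though both are untested.
4. Score landings after circling as successes, noting direct ones separately.
5. To see whether clicks target a remembered position, shift the sphere about 15 cm on at most one mid-session trial daily.

The evidence is sparse, so track each animal's progress. This plan cannot address learning without vision, and your recording light may still permit some sight.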